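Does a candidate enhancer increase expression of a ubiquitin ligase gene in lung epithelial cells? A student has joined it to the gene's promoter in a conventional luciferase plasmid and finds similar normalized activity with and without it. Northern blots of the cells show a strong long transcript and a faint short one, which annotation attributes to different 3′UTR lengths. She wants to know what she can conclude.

A transcript generally yields luciferase only after its 3′ end has been cleaved and polyadenylated. With stability and translation constant, activity is proportional to transcription rate T times processed fraction p.

Let the enhancer multiply transcription by t and weak-site processing by r. At the conventional SV40 site, p is already about one. Activities without and with the enhancer are therefore A = T and B = tT. Neither contains r, so her result says only that t is near one.

Now retain the promoter and replace SV40 with roughly 100 base pairs encompassing the proximal site and its processing elements. The corresponding activities become C = Tp and D = tTrp. Equimolar transfections then give t = B/A and r = (D/B)/(C/A). The net gain is D/C = tr, which can exceed one without extra transcription.

She should verify the assumptions by confirming lower read-through with unchanged half-life and start site. Because precedents are few, she should also perturb the chromosomal enhancer under activating conditions and measure isoform proportions together with total mRNA.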